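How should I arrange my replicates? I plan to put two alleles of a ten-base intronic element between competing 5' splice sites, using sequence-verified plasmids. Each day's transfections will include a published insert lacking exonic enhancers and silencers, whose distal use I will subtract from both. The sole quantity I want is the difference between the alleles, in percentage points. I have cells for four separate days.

Stray cloning mutations would be the common concern, but your sequencing covers that.

A lone reference also gives me pause, since any activity in it displaces every score. An insert screened only for exonic signals can carry an intronic element and suppress the proximal site, so that real suppressors look inactive. That matters when the conclusion depends on where zero lies.

Yours does not. Subtracting the same number from both alleles leaves their difference unchanged, however active the reference may be. Keep your control and go ahead. Transfect all three constructs side by side on each of the four days, average any replicate wells, and calculate one allele difference per day. Report the mean of those four differences with its confidence interval, using a paired t test if you need a p value.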